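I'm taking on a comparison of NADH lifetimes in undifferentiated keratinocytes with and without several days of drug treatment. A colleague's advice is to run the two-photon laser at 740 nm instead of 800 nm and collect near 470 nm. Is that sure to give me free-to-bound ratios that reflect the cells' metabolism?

If I stayed at 800 nm, the laser setting would be shaping my answer. Keratinocyte mean lifetime is about half again as long at 810 nm as at 725 nm, and a well-behaved fit presents that as a metabolic shift. The likely source is keratin.

So yes, shorter excitation is the right first move, and it avoids the wavelengths where lifetime is most lengthened. But no, true ratios aren't assured. In a roughly equimolar solution with free NADH, keratin stretches lifetime only from about 780 nm. Whether shorter excitation gives better metabolic estimates inside cells is still open. Several days of drug could also change keratin abundance.

I'll take fields from both groups through 725, 750, 780 and 810 nm, then recheck 725 nm for injury. Fibroblasts will get the same buffer and sequence, with power, pulse width and photon totals matched. Anything other than a short, flat keratinocyte curve means I work as though interference is present.

If 740 nm falls below any upturn, I'll use it throughout. I'll describe the ratios as apparent and test the drug's effect by respirometry too.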